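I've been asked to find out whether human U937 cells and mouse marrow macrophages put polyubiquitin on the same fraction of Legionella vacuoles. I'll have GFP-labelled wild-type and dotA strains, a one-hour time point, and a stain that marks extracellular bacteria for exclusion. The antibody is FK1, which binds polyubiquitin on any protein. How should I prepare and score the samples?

Unequal uptake is the obvious worry, but I'm taking a fraction of internalised bacteria only, so poorer uptake just means searching more fields.

What gives me pause is that a positive means something brighter than its neighbourhood, and I'm changing the neighbourhood between groups. When a probe's target also fills the surrounding space, a real accumulation can disappear into it, and will do so in every replicate. Here FK1 will stain cytosolic polyubiquitin. Marrow macrophages show little of that, but if our U937 cells show a lot, I'd undercount their rings and report a host difference that might not exist. A secondary-only slide wouldn't warn me, because this background comes from the primary.

Both hosts can usually be scored intact, at roughly 55–80% positive for wild type. Labs differ over masking in U937, for unknown reasons, so I need to check ours.

I'll first stain intact cells with both strains in each host, and inspect the cytosol at identical, unsaturated settings. If wild type and dotA separate clearly, I'll score at least 100 vacuoles per replicate against a threshold set from dotA.

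Only if bright cytosol obscures wild type will I isolate vacuoles. I'd break both cell types gently in cold, isotonic, detergent-free buffer with protease inhibitors and N-ethylmaleimide, pellet the nuclei, and spin the postnuclear supernatant onto coated coverslips to fix and stain.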